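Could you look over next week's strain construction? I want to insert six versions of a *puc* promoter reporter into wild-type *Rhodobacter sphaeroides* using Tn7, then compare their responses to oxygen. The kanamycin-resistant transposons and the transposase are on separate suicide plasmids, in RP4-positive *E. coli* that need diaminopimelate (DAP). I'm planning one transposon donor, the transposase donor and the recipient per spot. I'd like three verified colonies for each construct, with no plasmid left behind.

Make one change before you begin: put a conjugal helper in all six spots. With wild-type *R. sphaeroides*, the mix you describe can produce no colonies at all, and you could spend weeks suspecting your constructs. A helper recovers integrants even though your donors have their own RP4 functions. We don't know how it does so, but the price is a single additional culture.

I've taken the volumes and timing from what works for *Novosphingobium aromaticivorans*, so treat them as your initial settings.

1. Grow your recipient and donors, plus a DAP-dependent *E. coli* helper with the RP4 transfer plasmid pEVS104. All the *E. coli* need 300 µM DAP.
2. Set every suspension to OD600 3.
3. For each reporter, mix 1 mL recipient with 400 µL transposon donor, 200 µL transposase donor and 400 µL helper.
4. Spin at 4,000 × g and spot the cells onto DAP agar with no antibiotic. Leave them at 30°C for 4 hours.
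5. Collect each spot in 1 mL and spread on kanamycin plates. Leave DAP out so that the donors and helper cannot grow.
6. Run junction PCR on the colonies you pick.

If you still get too few, make a recipient carrying pTNS++, a replicating plasmid that supplies tnsABCD in advance. Maintain it in 25 µg/mL spectinomycin and mate each transposon into it. In the *R. sphaeroides* background where these effects are established, this gives substantially more integrants than triparental mating. It won't necessarily beat the helper, and it takes more work, so it is your second choice.

To get plasmid-free strains by that route, streak on drug-free agar, grow single colonies in drug-free broth for 24 hours, plate them and patch onto spectinomycin. Around one in three will be sensitive, and those are the ones to freeze. For next week, add the helper to your overnight cultures and go ahead.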